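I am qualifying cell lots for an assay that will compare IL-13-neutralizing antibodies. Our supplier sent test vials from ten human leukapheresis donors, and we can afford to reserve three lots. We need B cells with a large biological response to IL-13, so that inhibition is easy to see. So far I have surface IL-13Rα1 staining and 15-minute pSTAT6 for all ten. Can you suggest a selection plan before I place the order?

Hold the order until you know how much CD23 each lot induces by the next day. Donors vary in their expression of IL-13Rα1-LOR1a, an isoform missing part of its cytoplasmic tail. It supports early phosphorylation but activates many target genes weakly and interferes with the complete receptor. Surface staining sees both forms, so both of your measurements could favor a lot with little response to inhibit.

1. Thaw the test vials and enrich B cells by negative selection.
2. On a few lots, try several IL-13 doses around 20 ng/mL and compare 24 with 48 hours. If almost every cell turns CD23-positive, use less cytokine or switch to background-subtracted median CD23 fluorescence.
3. Plate all ten lots in paired wells, with and without IL-13. Use 20 ng/mL for 24 hours unless the pilot favors other conditions.
4. Stain both wells with a viability dye, anti-CD19 and anti-CD23. Save cells for RNA at this harvest.
5. Within live B cells, calculate **lot score = % CD23-positive with IL-13 − % CD23-positive without IL-13**. Never substitute a day-zero baseline, because initial CD23 is variable and soon declines in culture.
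6. Run 30-minute pSTAT6 on a separate aliquot and plot it against the score. Good phosphorylation with a low score points to a downstream defect. When both are low, consider a bad thaw.
7. Repeat the best and worst lots from new vials, then reserve three with reproducibly high scores.
8. To investigate a discordant lot, measure truncated and full-length transcripts by isoform-specific RT-qPCR. Use the harvest RNA, since their ratio changes during incubation.

This advice rests on limited donor evidence, and your plot will show how much it matters for these lots. If your final assay is meant only to measure blockade of proximal signaling, pSTAT6 is still a suitable endpoint.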